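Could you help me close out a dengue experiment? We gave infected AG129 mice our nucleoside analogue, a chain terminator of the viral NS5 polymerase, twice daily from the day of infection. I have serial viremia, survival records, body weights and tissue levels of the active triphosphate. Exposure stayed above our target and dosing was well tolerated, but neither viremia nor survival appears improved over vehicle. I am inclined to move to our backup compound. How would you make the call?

I would make it with the ordinary efficacy analysis. Failure in AG129 mice can mislead when a drug works through the host, because its effect may rely on the interferon receptors those animals lack. Yours terminates viral RNA synthesis directly, so this model gives it a fair test, and the decision need not wait for a comparison of AG129 and wild-type cells.

First, confirm that triphosphate levels covered the whole dosing interval, including the trough, in tissues where the virus replicates. Next, analyze log10 viremia with a model that accounts for repeated sampling of each mouse, and report the difference from vehicle with its confidence interval. Compare survival by log-rank test, counting humane endpoints as events. Do not read benefit or harm into a small gap between median survival times.

Finally, set those estimates against the smallest benefit you would have pursued. If the intervals exclude it, record a no-go for this regimen and move to the backup. If they are too wide to exclude it, the experiment was too imprecise to settle the matter.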